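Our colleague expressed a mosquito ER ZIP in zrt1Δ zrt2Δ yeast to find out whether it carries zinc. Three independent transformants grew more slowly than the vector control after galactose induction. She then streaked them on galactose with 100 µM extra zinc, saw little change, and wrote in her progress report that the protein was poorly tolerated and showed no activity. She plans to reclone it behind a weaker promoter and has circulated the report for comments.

Most people would reach for extra zinc first, as she did, because the host is short of it. However, a working ER ZIP releases zinc into the cytosol, and this can apparently become excessive even in the double mutant. Her slow colonies may be showing the activity she wanted. The report should say "unresolved," and recloning can wait.

Her priority should be a TPEN plate. She should spot both strains at matched densities on galactose with 20 µM TPEN and on galactose alone, reducing the chelator if the control suffers. TPEN reaches intracellular zinc, while EDTA mostly limits what is outside. The gap between strains should close through a real gain by the ZIP strain over its own untreated spots. A weakened control does not count. Such a gain would be hard to explain by a poorly tolerated protein, since withholding zinc should not lighten that load.

Her supplement may also have been too mild. With spare plates, she can try 3 mM ZnCl₂. Rescue there would suggest a depleted ER. Further sickness would back up a TPEN rescue, but by itself might just be one stress piled on another, and it would not place the protein at the cell surface. If both treatments do nothing, she still has no verdict.

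Next she should compare induced cultures with the vector in two assays. Higher cytosolic zinc should reduce ZRT1 promoter-luciferase output. Lower secretory zinc should reduce alkaline phosphatase activity, read at 405 nm with p-nitrophenyl phosphate and equal lysate protein. Low phosphatase activity would not identify the cause of the growth defect.

TPEN rescue would justify "consistent with zinc transport into the cytosol," and the other results could firm that up. The precedent is only one transporter, so I would include a transport-dead version, along with zinc add-back to address TPEN's binding of other metals.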